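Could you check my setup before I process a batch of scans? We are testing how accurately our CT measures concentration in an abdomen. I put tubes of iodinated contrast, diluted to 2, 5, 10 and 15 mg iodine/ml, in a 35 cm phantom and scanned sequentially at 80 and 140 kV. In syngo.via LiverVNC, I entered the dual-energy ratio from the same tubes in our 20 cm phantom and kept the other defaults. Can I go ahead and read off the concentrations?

Yes, go ahead. The default beam-hardening correction adjusts a head-sized iodine ratio for object size, and that is what you supplied.

Trouble arises with calcium, whose ratio changes less than iodine's. Ratios can rise with size in sequential scans and fall in split-filter scans, so calcium work requires measuring that trend. At abdomen size, calcium reads about a fifth low in the former and can saturate either way in the latter.

Your tubes contain iodine, so leave the correction on, measure a central region in each, and compare with your prepared concentrations.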